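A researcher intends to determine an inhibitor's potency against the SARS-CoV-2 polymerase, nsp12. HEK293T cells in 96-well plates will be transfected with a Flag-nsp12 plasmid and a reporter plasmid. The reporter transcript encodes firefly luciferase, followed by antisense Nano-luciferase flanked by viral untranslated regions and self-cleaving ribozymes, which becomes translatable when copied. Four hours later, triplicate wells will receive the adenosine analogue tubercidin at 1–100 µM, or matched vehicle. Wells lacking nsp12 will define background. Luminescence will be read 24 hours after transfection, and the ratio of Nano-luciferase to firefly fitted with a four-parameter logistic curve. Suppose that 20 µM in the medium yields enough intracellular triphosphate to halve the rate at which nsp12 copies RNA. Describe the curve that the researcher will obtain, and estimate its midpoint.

This assay depends on the host cell to transcribe both plasmids and to translate nsp12 and both luciferases. Dividing by firefly corrects for modest differences in reporter expression, but the ratio tracks polymerase inhibition only while that machinery remains healthy.

Would it remain healthy here? Tubercidin is phosphorylated by adenosine kinase, and its triphosphate is also used by host polymerases, disrupting RNA and protein synthesis. It is typically toxic to cultured mammalian cells at roughly submicromolar to low micromolar concentrations. The 20 µM needed to halve copying is well above that range, and the 20-hour exposure begins before much plasmid-encoded protein has accumulated.

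Both raw signals should therefore be falling at the lowest doses and approach background over much of the series. Normalisation cannot rescue this, because Nano-luciferase production also depends on the supply of nsp12, which is itself falling. The ratio may decline at first, then flatten, rise or scatter as the denominator collapses. Wells lacking nsp12 cannot correct for that loss of enzyme.

The researcher will thus obtain a curve dominated by toxicity, with no reason for its midpoint to lie at 20 µM. Any fitted value, perhaps a few micromolar or below, would not measure potency against nsp12. The raw firefly signal and a parallel viability assay would expose the problem, and potency should instead be measured using tubercidin triphosphate and purified nsp12–nsp7–nsp8.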